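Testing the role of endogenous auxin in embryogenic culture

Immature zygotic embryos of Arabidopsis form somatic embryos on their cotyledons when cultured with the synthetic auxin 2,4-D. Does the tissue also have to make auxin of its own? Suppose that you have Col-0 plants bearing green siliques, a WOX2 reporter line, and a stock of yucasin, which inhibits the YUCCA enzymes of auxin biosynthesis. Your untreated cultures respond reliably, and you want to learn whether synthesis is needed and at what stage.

An embryo count of zero looks the same whether the explant died or lived and failed to respond. This matters because yucasin can kill all the explants placed on it straight from dissection. A partial requirement for auxin synthesis then looks absolute, however healthy the solvent controls are. One day without the inhibitor lets the tissue survive, and treatment still begins about five days before new embryo identity can be detected.

1. Place all bent-cotyledon embryos on solid B5 containing 2% sucrose and 4.5 µM 2,4-D, with no yucasin. Leave them for one day.
2. Move them to the same medium with 50, 100 or 150 µM yucasin. Move the controls too, matching DMSO at 0.1%. Doses of 10–20 µM are unlikely to lower yield on 2,4-D.
3. Log survival and growth throughout, apart from yield. Select a dose at which explants live but form fewer embryos.
4. On day 14, transfer to half-strength MS with 1% sucrose and no 2,4-D. Count embryos seven days later.
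5. In parallel, image the reporter on days 5–9. Expect faint cotyledon signal around days 6–7, which normally brightens within two days. Signal that appears and then fades on 150 µM yucasin suggests a failure to maintain identity. Residual synthesis, or auxin made on the first day, could still have supported initiation.
6. Test specificity with L-kynurenine and by adding back IAA. Titrate both, since doses from the more sensitive AHL15-induced system may not carry over.

If no embryos form, check when exposure began and whether the explants grew or bleached and stopped. A directly plated culture of unknown survival is inconclusive and must be repeated with the delay.

The early lethality is known from only one laboratory, and its mechanism is unexplained. It does not apply to NPA or 1-NOA. For an untested compound, compare survival after immediate and delayed exposure.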